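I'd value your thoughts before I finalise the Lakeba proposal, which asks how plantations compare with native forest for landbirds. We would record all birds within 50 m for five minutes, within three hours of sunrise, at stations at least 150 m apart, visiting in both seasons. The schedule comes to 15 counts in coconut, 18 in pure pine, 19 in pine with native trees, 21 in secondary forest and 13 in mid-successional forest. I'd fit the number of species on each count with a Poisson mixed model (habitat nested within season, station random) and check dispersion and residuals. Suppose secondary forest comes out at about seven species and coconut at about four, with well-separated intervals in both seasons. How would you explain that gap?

A five-minute count responds both to the birds within 50 m and to your chance of hearing or seeing them, so I would first ask whether identical bird communities could give seven species in one habitat and four in the other. Detection in coconut would have to be only about 57% of that in forest. Surf or rattling fronds could mask some calls, but a loss that large at such short range, in both seasons, is unlikely on reasonably calm mornings. Plantations are also usually more open, whereas forest hides quiet birds. With no real difference, I would expect similar counts or a slight advantage to coconut.

Location also deserves thought, because coconut tends to occupy low coastal ground near villages. On an island as small and low as Lakeba, elevation alone is unlikely to remove three species in seven. Disturbance and distance from forest could contribute, although these are partly features of plantation land use itself. Noting understorey cover and distance to forest at each station would help you interpret them.

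I would therefore read the gap as real, with more species using a given patch of secondary forest than a patch of coconut. The likeliest explanation is vegetation structure and food. Mixed, layered forest supplies varied fruit for pigeons and doves, foliage and understorey for insectivores, and more nesting cover. Coconut offers a single, uniform canopy that mainly suits nectar feeders and generalists. Persistence across seasons fits this better than a brief fruiting or flowering pulse, and your species lists should show fruit eaters and forest insectivores dropping out if it is right. Go ahead with the design, and report the result as about 75% more species per count, since the total number of species using each habitat may differ by less.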